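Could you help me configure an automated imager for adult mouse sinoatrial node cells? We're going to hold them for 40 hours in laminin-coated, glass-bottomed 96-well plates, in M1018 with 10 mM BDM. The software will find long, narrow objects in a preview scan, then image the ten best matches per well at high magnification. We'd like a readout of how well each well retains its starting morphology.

Take the shape filter out of the preview scan, and reconsider the drug. These cells shorten and become round over 40 hours in M1018 with BDM, but a few keep their fresh appearance, and your software would select exactly those. With 20 µM (S)-nitro-blebbistatin, they retain their length and spindle form.

Have the imager capture wide fields at random positions and detect every cell before classifying any. Export 100 × elongated cells / all cells, counting round ones in the denominator. Also export midline lengths and cells per field, which will reveal losses from the glass.

BDM's performance varies between laboratories, so lay out wells with no drug, BDM and (S)-nitro-blebbistatin from each of three isolations. Scan at 0 and 40 hours. Adopt the nitro compound if it does best, or retain BDM and verify function after washout if it preserves cells well and at least equally. A decline across the plate calls for a review of isolation, medium and doses. If you can't spare comparison wells, use 20 µM (S)-nitro-blebbistatin throughout.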